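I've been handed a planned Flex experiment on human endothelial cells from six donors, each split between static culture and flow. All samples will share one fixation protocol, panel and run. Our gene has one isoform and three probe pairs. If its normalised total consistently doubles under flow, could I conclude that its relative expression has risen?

A total assembled from several recognition sites makes me pause, because poorly recovered sequences get undercounted. Flex probes for one gene can be more than a hundredfold apart, with one doing nearly all the counting. If I were ranking different genes, I'd inspect probe means and consider averaging after dropping the weak ones.

To distort a comparison, though, recovery has to differ between the things compared. Here I have the same transcript, read by the same probes under the same preparation, on both sides. Whether one probe works or all three do, a constant efficiency multiplies both values and largely cancels in their ratio.

So yes, I could conclude that. I'll keep the default integer sums, aggregate them by donor and condition, and run the usual paired differential expression test.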